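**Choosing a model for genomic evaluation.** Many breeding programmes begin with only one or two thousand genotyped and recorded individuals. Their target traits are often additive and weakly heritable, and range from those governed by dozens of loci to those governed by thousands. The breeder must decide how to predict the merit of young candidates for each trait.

Test a tuned random forest against GBLUP whenever about 50 QTL are plausible. Defaulting to GBLUP wastes sparsity, which trees exploit by concentrating on large loci. Additivity does not prevent a modest forest win, and 1,000–2,000 records with heritability near 0.1 favour one. As QTL multiply, forests lose accuracy and GBLUP remains stable, making it preferable for polygenic traits. Evidence for the boundary is limited, so locate it yourself. Simulate 50, 100 and 5,000 QTL, tune on separate data, and compare next-generation accuracies over 20 paired replicates.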